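Anyone isolating astrocytes would assume that beads coated with the astrocyte antibody ACSA-2 deliver just those cells. Yet I read that, from juvenile mouse forebrain, they also retrieve many cells of the myelin-forming lineage, probably through a shared antigen.

Dendritic cell sorting has a similar weakness. In mouse marrow cultured with the growth factor FLT3L, precursors wear the same surface markers, and their appetite for antigen gets attributed to dendritic cells. Both labels cover more than their names promise.

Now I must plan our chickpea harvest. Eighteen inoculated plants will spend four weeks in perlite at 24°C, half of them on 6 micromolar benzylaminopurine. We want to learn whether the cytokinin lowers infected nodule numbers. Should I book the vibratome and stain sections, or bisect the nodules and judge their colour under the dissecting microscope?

Judging colour would again mean taking a lone label into unfamiliar material, where it may gather up a second population. Pink is my antibody, and hormone-induced pseudonodules are my myelin cells or precursors. They would swell the treated count and could erase the very drop we are seeking. I have no way to sort them out beforehand, so I must identify each structure.

I'll book the vibratome. A mature chickpea pseudonodule can have a pink core and peripheral bundles with no rhizobia inside. I'll embed pink and pale structures alike in 3% agarose, cut through the centre at 100 micrometres, and apply 0.05% toluidine blue at pH 4.4. Only large central cells stained dark purple inside will count as evidence of infection.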